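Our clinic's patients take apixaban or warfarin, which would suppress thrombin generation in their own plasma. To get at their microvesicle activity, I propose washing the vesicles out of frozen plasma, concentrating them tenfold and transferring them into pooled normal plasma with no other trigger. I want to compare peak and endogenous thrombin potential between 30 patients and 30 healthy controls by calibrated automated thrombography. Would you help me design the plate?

The normal plasma brings its own brake, tissue factor pathway inhibitor (TFPI). Even without corn trypsin inhibitor (CTI), it will leave most control curves unfinished, with inflated peaks and no thrombin potential. Excluding them would distort your comparison.

Make a CTI-free pool in tubes with little contact activation, for example Monovette 0.106 M citrate, and incubate it with inhibitory anti-human TFPI antibody. A working dose for one C-terminal antibody is 100 µg/mL for 15 minutes at 37°C. Completing the curves takes both the antibody and the absence of CTI. Withhold phospholipid, as it narrows patient-control differences.

Each sample well gets 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Calibrators get the same plasma. After 10 minutes at 37°C, add calcium and fluorogenic substrate and read for 90 minutes.

This works for healthy-donor and pancreatic cancer vesicles, but isn't established for your patients. Pilot their weakest sample alongside a vesicle-free blank in treated plasma. Given a finished curve and a flat blank, proceed, and report the results as vesicle activity in TFPI-blocked donor plasma.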